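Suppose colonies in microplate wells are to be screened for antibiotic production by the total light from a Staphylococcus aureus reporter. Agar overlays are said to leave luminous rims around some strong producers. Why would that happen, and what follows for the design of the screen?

Write the reading as background + center + rim. A hit requires reading ≤ blank mean + 4 SD, so a sufficiently bright rim defeats even a completely dark center. That arithmetic is certain, whereas blaming rims on poorly diffusing hydrophobic antibiotics is conjecture. In practice, broth gives this reporter notably fewer miscalls. Escherichia coli Xen14 shows little such difference, so new combinations require comparing both formats on known strains. Nor does a small sum prove antibiotic production, and many hits can fail confirmation. Here, add S. aureus in broth and retest hits independently.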